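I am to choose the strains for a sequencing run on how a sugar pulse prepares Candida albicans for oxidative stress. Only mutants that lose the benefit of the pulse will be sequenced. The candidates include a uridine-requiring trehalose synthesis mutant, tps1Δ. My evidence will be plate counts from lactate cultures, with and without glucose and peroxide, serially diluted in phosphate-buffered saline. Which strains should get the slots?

The costly mistake would be dropping a strain that only seems protected. With PBS and uridine auxotrophs, trehalose synthesis can look unnecessary. Yet with 1 M sorbitol, matched prototrophs and lower mutant doses, an hour in 1% glucose helps the wild type survive peroxide and harms tps1Δ. Nobody knows which difference matters, so I will adopt all three, comparing pulsed and unpulsed cells at one dose within each strain.

Could my no-peroxide plates rescue the original design? I can't count on it. PBS costs lactate-grown tps1Δ cells viability, and that loss divides out only if stressed and unstressed cells suffer equally. Agreeing replicates would not reveal a mismatch.

Sorbitol has to earn its place too, as do my counts for the other candidates. I will split every strain and treatment between sorbitol and fresh medium, wait 20 minutes, and plate. The wild type's shortfall is my yardstick, because cells may divide in medium.

I will assign slots once a diluent gives counts near medium, with no mutant doing worse than wild type in any group.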